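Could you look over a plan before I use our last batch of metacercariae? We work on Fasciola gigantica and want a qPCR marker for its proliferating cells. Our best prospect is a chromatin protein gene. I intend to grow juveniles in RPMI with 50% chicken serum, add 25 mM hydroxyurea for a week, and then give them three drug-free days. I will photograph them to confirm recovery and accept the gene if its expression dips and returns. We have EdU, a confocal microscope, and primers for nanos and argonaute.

Please change the acceptance rule, because it could reject the very gene you want. In juvenile liver fluke, this regimen can leave EdU-positive nuclei at roughly a seventh of the untreated number, with no clear increase three days after washout. The worms start growing anyway, so photographs cannot confirm recovery. While those cells remain scarce, their transcripts should stay low.

The evidence covers one regimen and a short washout, and the transcript response is an inference. It neither proves permanent loss nor guarantees the same behaviour in your species, so measure recovery yourself.

1. Collect treated and untreated worms on day seven and day ten, in independent replicates. Replace the hydroxyurea daily, as it is unstable in solution.
2. Before each collection, give separate worms from both groups 500 µM EdU for the final 24 hours. Continuous labelling also marks descendants and would obscure current proliferation.
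3. Measure your gene, nanos and argonaute against stable reference genes. Divide every readout, including EdU counts, by its age-matched control. Let the markers set the expected decrease, because mRNA need not fall in proportion to nuclei.
4. Let the day-ten EdU result decide the rule. If labelling and markers remain low, advance your gene if it fell and stayed low too. A rebound on its own would suggest general growth or relief from drug stress. If labelling recovers, expect your gene to recover.
5. If you need a rebound experiment, first pilot lower doses, shorter exposures and longer washouts. Take the mildest treatment that suppresses labelling, and verify that labelling returns. Do not assume that 10 mM is reversible merely because it is lower.
6. Cross-check with worms kept for seven days without serum, which should have fewer labelled nuclei and lower marker expression. Finally, confirm by in situ hybridisation that your gene and a marker occupy the same cells.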